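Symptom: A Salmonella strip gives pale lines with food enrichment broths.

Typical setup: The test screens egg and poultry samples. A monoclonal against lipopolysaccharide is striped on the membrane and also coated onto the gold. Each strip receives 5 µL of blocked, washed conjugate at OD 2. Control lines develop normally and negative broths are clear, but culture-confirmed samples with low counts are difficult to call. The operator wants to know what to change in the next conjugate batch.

The same monoclonal sits on the gold and the membrane, so detection and capture compete for one kind of epitope. A pale line could mean too little label, or so much detector that few capture sites remain. Washing and repeated surface epitopes do not guarantee protection.

Do not change the dose on a guess. Salmonella strips can improve until background limits them at OD 4–6, whereas some viral strips do best near OD 0.5. The evidence is thin, varies by lab and is unexplained, so check your own system.

Remedy: Find the lowest antibody loading that keeps salt-challenged OD 1 gold near its unaggregated A540/A620 ratio of about 3. Coat at 0.5, 1, 1.5 and 2 times this amount, then block, wash and check for aggregation. Apply 5 µL of each at OD 0.5, 1, 2, 4, 6 and 8. Run negative and weakly positive broths in duplicate. Adopt the stable combination giving the darkest line with clear negatives, and widen the range if it lies at an extreme.

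If diluting the sample strengthens the line, investigate antigen excess or broth interference.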